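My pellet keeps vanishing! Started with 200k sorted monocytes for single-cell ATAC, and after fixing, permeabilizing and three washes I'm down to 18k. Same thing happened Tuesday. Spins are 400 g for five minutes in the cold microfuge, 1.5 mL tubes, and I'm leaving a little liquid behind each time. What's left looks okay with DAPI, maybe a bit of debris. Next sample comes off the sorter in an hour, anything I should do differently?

Spin harder, in a swinging bucket if you can, and cut a wash. Most likely your cells are smearing up the tube wall and leaving with the supernatant, since fixed, permeabilized cells pellet poorly at 400 g. Use 800 g for ten minutes at 4°C once they're fixed. If you only have the microfuge, point the hinge outward and pipette from the opposite side.

Monocytes also stick to plastic, so use this hour to coat low-bind tubes, including the collection tube, with 1% BSA. Keep 1% BSA in the washes, but leave it out of the fixation. Stay in one tube, washing once after quenching and once after permeabilizing.

Overlysis is less likely given how the survivors look, but keep permeabilization to about three minutes on ice and dilute promptly.

Count before fixing, because sorter counts often overstate what you collected, and save every supernatant on ice. Intact cells in a supernatant mean poor pelleting, and you can recover those at 1,000 g for ten minutes. Rising debris means you should shorten the lysis, while finding neither suggests sticking.

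If you still end up near 18k, that's usually enough for a 10x lane. Do the last spin in a 0.2 mL tube, resuspend in about 7 µL of diluted nuclei buffer, count 1 µL, and use 5 µL for transposition.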